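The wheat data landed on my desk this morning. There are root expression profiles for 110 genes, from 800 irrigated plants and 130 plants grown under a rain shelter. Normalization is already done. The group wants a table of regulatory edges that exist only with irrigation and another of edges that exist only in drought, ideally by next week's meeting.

What catches my eye is 800 against 130, roughly six to one. A faint edge present in both treatments could easily show up only in the irrigated graph, so I can't just overlay two fits.

Do I level the numbers? That depends on which table I'm filling. Evidence for irrigation-only edges comes from the 800, and giving up that power would probably cost more than the false hits I'd avoid. I'll bootstrap both treatments at their original sizes, refit each time, and take each edge's irrigated frequency minus its drought frequency.

Evidence for drought-only edges comes from the 130, which leveling leaves untouched. There I'll keep my drought bootstrap frequencies and subtract frequencies from many sets of 130 irrigated plants, drawn without replacement. That should hold or raise AUROC, though I'm less sure about precision.

Support for all this comes mostly from sparse linear Gaussian networks, and roots may behave differently. I'll simulate plausible pairs at 800 and 130 to check both rankings and set cutoffs. If more plants can be grown, they belong under the shelter.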